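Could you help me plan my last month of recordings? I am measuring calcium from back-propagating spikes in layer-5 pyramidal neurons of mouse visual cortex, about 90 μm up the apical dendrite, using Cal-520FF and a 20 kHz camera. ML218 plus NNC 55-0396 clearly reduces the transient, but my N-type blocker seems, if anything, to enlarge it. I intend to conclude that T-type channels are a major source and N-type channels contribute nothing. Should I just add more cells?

Spend the month recording the dendritic spike, because both conclusions depend on its staying constant. In these dendrites, expect your T-type mixture to reduce its height, so even a calcium loss of around a third could owe much to other channels. Expect N-type block to widen it by depriving BK potassium channels of their trigger, hiding real N-type entry. Not every lab sees the same effects, so verify both.

1. Fill 8–10 cells per treatment with JPW1114 for 30 minutes and repatch dye-free. Image at 90 μm and 20 kHz, keeping your drug delivery. Average about four bleach-corrected trials per condition.

2. Check amplitude, then subtract peak-aligned control traces from drug traces. Broadening above baseline noise in the first 0.5 ms points toward BK.

3. Repeat the calcium experiment with 1 μM iberiotoxin already blocking BK. Compute 1 − (iberiotoxin plus N-type blocker)/(iberiotoxin only). If the increase becomes a decrease, that supports coupling, although the value applies to a widened spike.

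4. If the mixture does lower the spike, report the T-type share as undetermined and test a blocker from another chemical class.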